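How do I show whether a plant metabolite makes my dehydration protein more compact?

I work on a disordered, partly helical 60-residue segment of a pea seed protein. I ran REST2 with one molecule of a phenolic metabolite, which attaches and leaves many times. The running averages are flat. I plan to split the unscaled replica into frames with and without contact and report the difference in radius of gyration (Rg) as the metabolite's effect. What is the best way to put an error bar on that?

Best answer: Use blocking, but change your reference first. You need a separate ligand-free (apo) run with the same force field, box and temperature ladder, and similar length.

Contact-free frames can be about 1 Å more expanded than apo despite flat averages, enough to explain an entire apparent compaction. The ligand may capture compact conformations and leave extended ones behind. Evidence for this is limited, so compare your own unbound frames with apo and report any mismatch.

Call a frame bound when any protein and ligand heavy atoms are within about 6 Å. Report ΔRg = Rg(bound) − Rg(apo), with error √(SE_bound² + SE_apo²) from blocking. A difference within error means no detectable change in mean size.

Then calculate Sα, a smooth count of helical six-residue windows, and plot F = −RT ln P(Rg, Sα) for both ensembles. Compare the population of the compact helical basin, varying its boundaries. It can grow while mean Rg stays put.

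Until you have the apo run, describe the bound–unbound difference and leave the metabolite's effect undetermined.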